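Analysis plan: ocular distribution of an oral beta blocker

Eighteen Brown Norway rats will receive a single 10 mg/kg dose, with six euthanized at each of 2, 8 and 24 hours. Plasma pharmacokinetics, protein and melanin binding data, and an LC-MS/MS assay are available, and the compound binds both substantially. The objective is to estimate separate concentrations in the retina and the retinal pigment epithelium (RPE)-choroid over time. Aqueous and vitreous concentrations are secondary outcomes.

Eyes will be briefly fixed before dissection, because fresh separation leaves drug-rich pigment on the retina. The resulting inflation is 1 + f(R − 1), for contaminating mass fraction f and RPE-choroid/retina concentration ratio R. At R = 200, just 0.5% contamination doubles the estimate.

1. Extraction will be established first. We will incubate 1 µM drug with 1 mg/mL melanin for two hours, centrifuge, and measure pellet recovery in ethanol:water (4:1) with and without 100 mM ammonium hydroxide.
2. Additional dosed rats will each provide one fixed and one fresh eye. Retina, RPE-choroid and sclera will remain together, and recovery will be 100 × fixed/fresh concentration. Left-right differences in unfixed fluids will indicate noise. Little loss is expected in this strain, although supporting evidence is limited. Any albino group would need separate validation, since its values may fall by a third to a half.
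3. Fluids will be collected immediately after euthanasia, before enucleation, to avoid collapse. About 10 µL of aqueous will be drawn through the cornea by 30G syringe, and about 6 µL of vitreous by pulled, broken-tipped capillary through a 20G puncture 2 mm behind the limbus. Both will be frozen.
4. Trimmed globes will spend 90 minutes in 2 mL of 10% neutral buffered formalin at room temperature. Each will be timed individually, since underfixed tissue is soft and overfixed tissue is brittle.
5. Blotted eyes will be opened at the limbus, and the cornea, iris-ciliary body and lens removed. Eyecups will be quartered and cleared of vitreous.
6. Retina will be detached at the optic nerve and ora serrata and picked clean, with heavily contaminated pieces excluded. RPE-choroid will be stripped from sclera, omitting ciliary remnants. Tissues will be weighed, extracted and assayed.
7. Histology will confirm separation, as melanin absorbance cannot detect contamination much below 1%.

We will report means and standard deviations by tissue and time, noting that pooled recovery excludes neither retinal loss nor redistribution.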